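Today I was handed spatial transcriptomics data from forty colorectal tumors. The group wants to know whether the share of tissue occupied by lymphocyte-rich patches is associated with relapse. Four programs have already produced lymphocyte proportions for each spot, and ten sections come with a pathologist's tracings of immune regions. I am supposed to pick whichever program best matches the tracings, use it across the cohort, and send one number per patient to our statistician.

Every patient's number depends on which program I pick, and that choice depends on whether untraced tissue is really negative. Tracings can skip entire dense infiltrates. If half the positive spots were left out, even a perfect detector would have an average precision near 0.5. I could end up choosing the program that misses the very patches we want to relate to relapse.

So I will treat untraced spots as unverified on all ten sections, including any with nothing drawn. First I will map expression-only estimates beside an image-only lymphocyte classifier, averaged over each spot by pixel overlap. Anywhere both are high outside the tracings is suspect.

The deciding step is a blinded second reading. For each section and program, I will take untraced spots above the upper quartile plus 1.5 times the interquartile range, pooling across programs to favor none. I will add equally many random other spots and some traced positives, sampling about 100 crops altogether to start. Another pathologist will grade the shuffled, spot-sized crops as low (1), middle (2), or high (3), knowing neither group nor prediction. I am fixing now that only grade 3 counts as positive.

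A one-sided rank-sum test will ask whether candidates exceed random spots. If they do and resemble traced positives, that indicates omissions, though a nonsignificant difference cannot prove equivalence. If they resemble random spots, they are probably false positives, perhaps from transcripts diffusing out of nearby infiltrates.

Then I will score with the original labels, with individually reviewed spots corrected, and with disputed spots excluded. If the winner changes, the choice is unresolved, and the statistician gets numbers from each contender. Without a reviewer, I can only flag suspect sections and report the exclusion analysis, since predictions alone cannot justify relabeling.

This will not reveal infiltrates that all four programs miss. Any program using the H&E may also share the reviewer's errors, so I would confirm its calls with an independent stain.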